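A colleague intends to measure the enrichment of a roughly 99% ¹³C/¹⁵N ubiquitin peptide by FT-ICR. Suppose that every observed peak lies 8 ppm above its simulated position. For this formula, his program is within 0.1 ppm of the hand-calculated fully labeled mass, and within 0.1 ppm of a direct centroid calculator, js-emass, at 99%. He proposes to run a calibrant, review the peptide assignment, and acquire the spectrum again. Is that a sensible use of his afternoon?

Yes, it is. A mismatch of this size would point toward the software if the simulated masses were unverified. MATLAB's isotopicdist, edited for nearly complete ¹³C/¹⁵N labeling, can be wrong by more than 5 ppm for a peptide, and recalibrating a spectrometer cannot repair a calculation.

His program, though, already meets both conditions that matter. It reproduces the exact fully labeled mass, which is the unlabeled monoisotopic mass plus 1.0033548 Da for each carbon and 0.9970349 Da for each nitrogen. It also agrees with js-emass at the enrichment he is using. Differences of 0.1 ppm cannot account for an offset eighty times as large, so the explanation lies in the measurement or the sample, and changing simulators would gain him nothing.

He should keep his program and carry out the plan. If the calibrant shows the same offset, he should recalibrate, and if it reads correctly, he should examine the peptide's identity and the sample. Once the offset is resolved, he can fit both enrichments with peaks matched within 1 ppm.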